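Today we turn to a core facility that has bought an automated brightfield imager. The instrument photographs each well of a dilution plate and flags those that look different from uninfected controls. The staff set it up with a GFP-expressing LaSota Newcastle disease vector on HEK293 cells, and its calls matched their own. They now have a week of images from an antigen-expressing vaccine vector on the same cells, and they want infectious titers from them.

A brightfield image records infection only when the cells change their appearance, and that change depends on the cell line, the medium and the construct. A camera faces the same limit as your eye. The reporter may damage HEK293 plainly while the vaccine leaves just a few round cells, so wells pass as negative and the titer falls. DF-1 may give you nothing to photograph at all.

So change what goes under the camera. Plate 15,000 adherent Vero cells per well in glutamine-supplemented, serum-free VP-SFM. A day later, swap in 100 µL of tenfold virus dilutions with 1 µg/mL TPCK-trypsin, giving controls trypsin too. Hold them at 37°C and image on days 4 and 7. Have the software flag aggregates and broken monolayers, and tune it on the vaccine, whose clumps may be smaller.

Take the exponent of your last fully positive dilution as a positive number, add the positive fractions from that dilution onward, inclusive, and add 0.5. That gives log10 TCID50/mL.

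The supporting evidence is narrow, so compare cells and media on triplicate plates for every new construct.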